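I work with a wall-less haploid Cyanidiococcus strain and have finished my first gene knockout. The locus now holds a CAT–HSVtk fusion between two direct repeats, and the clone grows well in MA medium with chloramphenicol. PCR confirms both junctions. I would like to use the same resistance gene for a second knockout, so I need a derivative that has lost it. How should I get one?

Most people would reach for ganciclovir, the usual HSVtk substrate. It works in Galdieria, but it only slightly inhibits CAT–HSVtk Cyanidiococcus, so cells with the cassette keep dividing and can swamp the rare recombinants.

Use 5-fluoro-2′-deoxyuridine (5-FdU) instead. HSVtk converts it to 5-FdUMP, which kills by inhibiting thymidylate synthase.

1. Move your clone into chloramphenicol-free MA containing 10 µg/mL 5-FdU.
2. Alongside it, grow the untreated clone and wild type with and without the drug. The conditions come from one haploid background, so add twofold steps around that dose if your strain is untested.
3. On day 7, look for death of most treated marker-bearing cells and survival of wild type.
4. Keep incubating the culture even though it looks dead. Recombinants should grow out at about day 21.
5. Isolate clones and confirm excision by PCR with flanking and cassette-specific primers.

Before starting the second knockout, check that chloramphenicol sensitivity has returned, because an HSVtk mutation can let a cell survive with the cassette still in place.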